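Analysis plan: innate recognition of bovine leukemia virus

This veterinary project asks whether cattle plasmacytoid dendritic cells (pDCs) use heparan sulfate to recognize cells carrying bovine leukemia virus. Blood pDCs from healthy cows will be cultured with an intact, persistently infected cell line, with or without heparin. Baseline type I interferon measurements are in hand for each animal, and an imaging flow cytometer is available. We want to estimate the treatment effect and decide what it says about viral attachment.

**Hypothesis.** Tests will be two-sided, and heparin wells will not be treated as attachment-blocked controls. Virus held in a cell-surface matrix may escape competition, while a long, charged polymer may join that matrix to a pDC. With the related virus HTLV-1, heparin can increase contacts and interferon without detectably altering transmission. That evidence is narrow and may not extend to the bovine virus, so we will measure each outcome separately.

**Preliminary checks.** We will image infected cells for matrix-associated virus and add heparin only when co-culture begins. Infected-cell supernatant and a 0.4 µm transwell will test contact dependence. A soluble TLR7 agonist, with and without heparin, will test pDC responsiveness.

**Interferon.** About 20,000 cells of each type will be combined across a heparin titration and sampled at 20–24 hours. Effects will be expressed as treated-to-untreated ratios within each cow, using one infected line.

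**Contacts.** Parallel low-adherence cultures containing fluorescent infected cells will be gently harvested at 4–5 hours, fixed and stained with markers validated for bovine pDCs. We will acquire about 8,000 events and confirm pairs in the images. At a fixed input ratio, frequency equals conjugates / (conjugates + single pDCs + single infected cells).

**Supporting assays.** Any virus-bearing matrix will be isolated without heparin and then tested as a stimulus with and without it. An increase would show that cell pairing is not the whole explanation. Transmission will have its own reporter assay. The matching envelope receptor-binding domain will serve as an inhibition control once validated.

**Interpretation.** Increased contacts and interferon with a stable agonist response will support adhesion, without proving bridging. Decreases in both with a stable agonist response will be consistent with competition. An altered agonist response will indicate a direct effect on pDCs. Failure to inhibit will not exclude a role for heparan sulfate, because heparin may never have reached the virions.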